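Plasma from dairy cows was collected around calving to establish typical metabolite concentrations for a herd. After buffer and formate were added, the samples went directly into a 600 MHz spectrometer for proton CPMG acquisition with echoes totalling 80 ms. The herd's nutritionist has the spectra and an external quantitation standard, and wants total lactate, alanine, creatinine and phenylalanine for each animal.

A metabolite that hops rapidly on and off protein gives a CPMG peak that is both smaller and wider than it would otherwise be. Its transverse relaxation rate is the population-weighted average of a slow free rate and a fast bound rate. Raising that average destroys more signal during the echoes, so plain integration underestimates the total. It also increases the natural linewidth, which equals the rate divided by π. The factor needed to restore the area can therefore be read from the added width.

Begin with the visible concentration, V, calculated from the external standard and the dilution. Internal TSP would be unsuitable because it binds albumin.

Now isolate the added width. In each cow's spectrum, fit the half-height width W of one resolved line per metabolite, deconvolving where necessary and inspecting each fit. Obtain its counterpart W₀ from a well-shimmed protein-free solution with identical buffer, temperature and apodization, which can be run later. The difference still includes shimming. Formate experiences that shimming without binding, so its corresponding widths, F and F₀, remove it:

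B = (W − W₀) − (F − F₀), in Hz.

The final link comes from calibration on one instrument at 600 MHz and 80 ms:

Total = V × (0.9984 + 0.567B).

Thus 0.70 Hz converts 40 µM to about 56 µM. Clearly negative B points to a bad fit or reference. The factor already covers T₂ loss, so do not correct that again. It leaves incomplete T₁ recovery untouched.

For different settings, titrate 0 to 18 g/L albumin into about 6 mM TSP with formate, then regress the protein-free-to-observed TSP area ratio against B.

The argument requires fast exchange and a measurable line, which excludes vanished or badly overlapped peaks. Flexible branched-chain amino acids may be undercorrected, and factors above about three are unsupported. Transfer to cattle needs checking against methanol-extracted aliquots. Present the values as linewidth-corrected estimates.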